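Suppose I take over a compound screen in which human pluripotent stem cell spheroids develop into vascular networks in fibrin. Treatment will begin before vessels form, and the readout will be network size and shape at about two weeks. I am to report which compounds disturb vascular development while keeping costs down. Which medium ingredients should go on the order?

VEGF and FGF2 look like the easy cuts, since some stem cell spheroids, from one line at minimum, form similar networks without them. But in that setting DAPT abolishes evident vessels with the factors and only makes them thinner and shorter without. Supplements, in turn, understate vessel loss with LDN-193189. Either medium alone could mislead me.

After 6 µM CHIR99021 on days 0–2, I will replace the medium completely, using 5 µg/ml aprotinin except on days 2–4. On days 2–12, each compound goes into serum-free LaSR with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshed every three days. Both sets of vehicle controls must form networks. I will image on day 6 and days 12–14, measure area, branching, length and diameter, and note sheets and rounded cells separately.

To drop a medium, I would need clear, matching effects from 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several of our compounds, with at least three gels each across two differentiations. Both factors stay on the order.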